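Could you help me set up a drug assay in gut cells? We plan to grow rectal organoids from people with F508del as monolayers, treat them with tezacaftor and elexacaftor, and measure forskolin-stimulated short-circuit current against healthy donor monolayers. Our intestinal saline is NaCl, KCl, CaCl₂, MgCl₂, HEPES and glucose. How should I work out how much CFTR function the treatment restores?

Start by testing your saline, which lacks phosphate. In FRT and primary human airway epithelia, that omission lowers the stimulated current of corrector-rescued F508del-CFTR, by around 2.5- to 4-fold with lumacaftor. Wild-type current is not detectably affected there, so you can't count on healthy controls to warn you. For rectal cells in HEPES saline, treat this as a risk to check.

1. Prepare one bath with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ and one without, matching potassium, chloride and pH.
2. Retain apical sodium in both. The airway effect probably involves phosphate entering with sodium.
3. Mount treated monolayers from the same donor in the two baths during the same session.
4. Stimulate them identically, add CFTRinh-172, and compare the inhibited currents.

Whichever bath you adopt, record treated, vehicle and healthy monolayers in it, and name it beside each percent-of-healthy figure. If the baths agree across replicates, keep your saline. If phosphate gives more current, use the phosphate bath to assess the treatment.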